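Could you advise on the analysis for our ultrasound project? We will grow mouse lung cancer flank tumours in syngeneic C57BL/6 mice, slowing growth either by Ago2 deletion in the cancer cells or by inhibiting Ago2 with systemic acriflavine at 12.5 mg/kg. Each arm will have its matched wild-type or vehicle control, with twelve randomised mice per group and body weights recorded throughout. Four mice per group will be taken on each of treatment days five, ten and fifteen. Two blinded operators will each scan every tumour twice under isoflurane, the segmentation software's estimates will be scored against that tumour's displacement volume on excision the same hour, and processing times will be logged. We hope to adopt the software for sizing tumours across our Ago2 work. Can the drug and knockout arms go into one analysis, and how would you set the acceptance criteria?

Acriflavine does much more than inhibit Ago2, including interfering with HIF and intercalating into DNA, and it reaches host tissues that your deletion leaves untouched. That would undermine pooling in a study of Ago2 biology. Here, however, each scan is compared with the same tumour's volume within the hour, so the reason it grew slowly matters only if it changes the measurement.

That could happen if altered vascularity or necrosis blurs the boundary the software follows. I would expect a modest effect, and your matched controls let you see it. Treated tumours will also be smaller, so an error that depends on size could masquerade as an effect of treatment, but three harvest days should provide enough overlap to separate them. Displacement is itself least precise for tiny tumours, so scatter at that end may not all belong to the software. Growth between scan and excision is negligible, and blinded repeat scans already cover operator differences.

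Assuming four separate groups, you have 48 independent tumours, however many scans you take. That should estimate overall agreement reasonably well, although twelve per group will reveal only fairly large differences in bias.

Run the experiment as designed and use one analysis. Model the log ratio of software to displacement volume, with group, size and operator as fixed effects and tumour as a random effect, and calculate limits of agreement for a single scan. Fix the criteria beforehand. I would suggest a confidence interval for overall bias within ±10%, 95% limits of agreement within about ±25%, within- and between-operator variation below 10%, and processing no slower than your current method. These figures are judgement calls, suited to treatment effects of roughly a third or more. Adopt the software if it meets them and no group's estimated bias exceeds 10%.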